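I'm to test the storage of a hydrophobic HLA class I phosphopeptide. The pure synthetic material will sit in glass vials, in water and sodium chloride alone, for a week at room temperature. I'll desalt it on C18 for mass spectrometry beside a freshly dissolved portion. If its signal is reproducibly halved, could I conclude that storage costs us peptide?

Low readings can come from a sample's other ingredients, as when vaccine preservative lowers an antibody assay's signal, possibly through reagent damage. With immunopurified HLA peptides, C18 can lose hydrophilic species and pass on detergents and polymers that probably suppress ionization, hence the case for hydrophilic interaction cleanup.

That requires an interfering substance, and my vials supply only salt, which C18 removes. My hydrophobic peptide also suits the resin. I'll desalt both portions as usual and compare peak areas within the linear range. A halving would mean that about half the intact peptide has gone from solution during storage.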